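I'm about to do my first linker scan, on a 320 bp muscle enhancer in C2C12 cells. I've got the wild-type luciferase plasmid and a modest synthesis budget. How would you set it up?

I'd start with sixteen adjacent 20 bp replacements, then split the important blocks into 5 to 10 bp windows. Order the variants as gene fragments with overlaps for Gibson assembly into your existing plasmid, and sequence each clone. If that exceeds your budget, use inverse PCR with the replacements in the primer tails.

Keep the length unchanged and GC content similar, and check each replacement and its junctions for newly created binding sites. Map the E-boxes and MEF2, TEAD and SRF sites beforehand, since a targeted mutation in a convincing one makes a useful control.

In 24-well plates, transfect at about 70 percent confluence with roughly 400 ng reporter and 20 ng TK-Renilla per well. The next day, switch to 2 percent horse serum, and read 48 to 72 hours later. Use low-passage cells that have never overgrown, because poor differentiation flattens the results. Put wild-type and promoter-only controls on every plate, and run triplicates in three independent transfections.

Before ordering anything, confirm that the wild type gives a comfortable window, ideally tenfold over the promoter alone. Follow up blocks that halve or double activity, confirming each with a different replacement sequence. If a promising site shows no effect, mutate it together with similar sites, since redundant E-boxes can cover for each other.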